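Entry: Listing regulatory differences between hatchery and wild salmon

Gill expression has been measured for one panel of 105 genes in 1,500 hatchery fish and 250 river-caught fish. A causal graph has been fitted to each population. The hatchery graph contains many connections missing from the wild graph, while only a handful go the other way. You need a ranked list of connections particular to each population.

Cause: Data like these arise when one population is much easier to sample. More fish expose weaker effects, so a connection present in both populations may be recovered only from the hatchery data. Reducing the hatchery set for every comparison seems fair, but it also hides true hatchery-only connections, and that usually does more harm than the bias did.

Remedy: Let the direction of the question decide how you resample.

1. Simulate network pairs with 1,500 and 250 observations, using believable densities, effect sizes and distributions. Run steps 2 to 4 on these first.
2. Draw 250 wild fish with replacement, fit a graph, and repeat many times. Let W be the proportion of fits containing a given edge.
3. Do likewise with 1,500 hatchery fish drawn with replacement, giving H. Sort hatchery-only candidates by H − W. This retains the power needed to find them.
4. Repeatedly draw 250 hatchery fish without replacement, giving M. Sort wild-only candidates by W − M. M tends to fall below H while W is unchanged, and AUROC is generally at least as good as with W − H.
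5. On the simulations, calculate AUROC and precision-recall area in both directions, for adjacencies and for oriented edges. If precision is your priority, compare W − M with W − H, because either may do better.
6. Use those results to select the algorithm and the cutoffs, such as those maximizing F1. PC is a reasonable first choice against FGES, though it may not finish on panels well above a thousand genes.
7. Apply the chosen procedure to the real fish.

If problems persist: Sample more wild fish before adding hatchery fish, as having few observations per gene hurts performance. The scores are not probabilities, and weak shared edges can still rank as hatchery-only. The approach rests mainly on sparse, linear Gaussian networks with size ratios up to about ten, and is untested for hidden confounding or changes in edge strength.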